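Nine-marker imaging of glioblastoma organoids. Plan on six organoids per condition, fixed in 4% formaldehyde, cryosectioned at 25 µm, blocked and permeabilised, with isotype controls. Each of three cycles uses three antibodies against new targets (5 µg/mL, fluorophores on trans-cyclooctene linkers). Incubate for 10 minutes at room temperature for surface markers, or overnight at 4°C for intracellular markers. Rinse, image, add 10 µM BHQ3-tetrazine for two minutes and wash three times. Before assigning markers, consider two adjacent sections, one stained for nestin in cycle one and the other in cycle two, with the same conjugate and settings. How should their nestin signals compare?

The tetrazine reacts rapidly with the trans-cyclooctene linker, switching off the fluorophore on antibodies already bound. It leaves tissue proteins essentially untouched, so there is no stripping or harsh bleaching to damage epitopes. Nestin is an intermediate filament protein held in place by fixation, and the first-cycle antibodies occupy other targets.

Leftover tetrazine could dim the next conjugate if enough survived washing. However, a small molecule diffuses out of a 25 µm section in roughly seconds to minutes. Even a rough thirtyfold dilution per wash would bring 10 µM below 1 nM, compared with about 30 nM of fresh antibody, so carryover should have little effect.

The two sections should therefore show essentially the same nestin pattern, intensity and positive fraction, allowing for the slightly different cells in adjacent slices. Both receive the overnight incubation at 4°C because nestin is intracellular. Nestin can go in either cycle, and grouping it with other intracellular markers will keep the number of overnight steps down.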